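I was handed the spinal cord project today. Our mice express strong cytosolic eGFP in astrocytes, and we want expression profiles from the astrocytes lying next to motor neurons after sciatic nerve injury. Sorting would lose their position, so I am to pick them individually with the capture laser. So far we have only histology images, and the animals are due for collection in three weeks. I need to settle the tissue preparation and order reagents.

I should preserve the cords in sucrose and keep fixative out of every solution. Each mouse gets 20 ml of phosphate-buffered saline (PBS) by perfusion, followed by 20 ml of 20% sucrose in PBS. The cord then spends the night in the refrigerator in 30% sucrose in PBS before going into isopentane at −40 °C.

My instinct was to snap-freeze, but I would probably struggle to see the astrocytes. Borrowing our paraformaldehyde histology protocol would cost me RNA when I have very little to spare. With sucrose alone, bright cells in brain stay recognizable after dehydration, and RNA integrity can exceed 8 despite the soak.

I will cut at 8 µm and use the slides within two days, taking them from −80 °C directly into 70% ethanol, then through graded ethanol, xylene and at least an hour under vacuum.

I cannot assume that cord behaves like brain, so one spare mouse goes first. I will look for cells once the slide is completely dry and test the residual tissue's RNA. Only if that fails will I consider fixation or rapid immunolabelling.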